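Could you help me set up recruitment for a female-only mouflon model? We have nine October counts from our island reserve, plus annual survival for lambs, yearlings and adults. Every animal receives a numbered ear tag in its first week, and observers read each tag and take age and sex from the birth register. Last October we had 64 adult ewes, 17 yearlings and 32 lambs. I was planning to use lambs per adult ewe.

Go ahead with that ratio. It becomes unreliable when observers judge age by appearance and record some yearlings of both sexes as ewes. Your ages come from tags and birth records, so the denominator contains only adults and needs no correction.

Last October's ratio is R = 32/64 = 0.50, or 0.25 female lambs per adult ewe. With yearling and adult survivals SY and SA, use the top row [0, 0.5 × R × SY, 0.5 × R × SA], taking R from the October you are projecting to.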